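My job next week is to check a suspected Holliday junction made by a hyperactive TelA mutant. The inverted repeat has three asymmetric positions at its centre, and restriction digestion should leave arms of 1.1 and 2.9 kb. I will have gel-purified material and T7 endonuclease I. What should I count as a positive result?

Normally I would look only for paired arms, at 2.2, 4.0 and 5.8 kb, but that could make me discard a real junction. These junctions can yield mostly single arms. My three asymmetric positions are no guarantee, since one such site can give either pattern, for unknown reasons.

So I'll mark 1.1 and 2.9 kb too. I need an untreated junction lane, a nuclease-treated linear substrate lane, and confirmation that the mutant doesn't release arms through ordinary telomere resolution. If all three pass, I'll count single arms as positive.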